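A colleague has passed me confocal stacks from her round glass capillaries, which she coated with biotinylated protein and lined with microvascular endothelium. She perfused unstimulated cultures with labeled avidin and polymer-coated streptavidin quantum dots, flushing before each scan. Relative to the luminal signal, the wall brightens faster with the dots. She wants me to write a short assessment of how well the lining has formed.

A quick verdict of "gaps in the lining" could condemn sound cultures. Bigger means slower only along a shared pathway, and these dots seem to cross the cell bodies, reaching perhaps four times avidin's apparent permeability at rest.

I will unwrap the stacks, overlay cell borders, and assess junctions from avidin alone. For radius r, P = (dI/dt)(r/2)/I₀, using wall signal I and luminal signal I₀ from one segment. Diffuse dots would support a separate pathway, though that remains tentative. I will request a biotin-free capillary to check for intracellular retention.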